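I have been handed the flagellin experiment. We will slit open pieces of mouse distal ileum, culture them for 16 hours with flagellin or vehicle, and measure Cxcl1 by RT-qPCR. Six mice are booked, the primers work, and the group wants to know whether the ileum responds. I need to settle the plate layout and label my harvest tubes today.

I need two RNA tubes per well. Villi drop off overnight and could hold all the detectable induction, so the lifted tissue might read flat despite good reference genes. I'll pool the medium with cold tissue and well rinses, spin it, and lyse the pellet immediately, apart from the wall. Five minutes at 500 × g and 4 °C is only a starting guess, so I'll check a pilot pellet for villi microscopically. Within each mouse, I'll also match flagellin and vehicle pieces for Peyer's patches, because villi from patch-bearing pieces can respond more strongly.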